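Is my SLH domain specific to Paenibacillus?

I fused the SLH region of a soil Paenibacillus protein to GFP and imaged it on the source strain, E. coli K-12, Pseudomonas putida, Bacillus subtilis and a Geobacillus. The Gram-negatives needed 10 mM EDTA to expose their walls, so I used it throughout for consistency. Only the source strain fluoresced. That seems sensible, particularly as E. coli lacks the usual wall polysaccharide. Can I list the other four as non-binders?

**Best answer:** List them as unresolved until you have stained them without EDTA. The chelator strips lipopolysaccharide and disrupts S-layers, so it may remove what your probe recognizes on Gram-positives as well as Gram-negatives. Lacking the textbook ligand doesn't rule out E. coli, since an SLH domain can label its intact surface. That evidence is qualitative and narrow, so test your own fusion.

Halve each of the five cultures during exponential growth. Give washed cells roughly 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to just one half. After an hour at 37°C, wash twice and score intact cells, checking against phase contrast.

Anything labeled without EDTA belongs in the binding range, whether or not its treated partner glows. Extra brightness with EDTA suggests masked or occupied sites. Only two dark halves justify "no detectable binding to this strain."

Check surprising positives with GFP alone and an arginine-to-alanine mutant of the conserved binding motif. First make sure the mutant no longer labels your Paenibacillus, because not every motif substitution prevents binding.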